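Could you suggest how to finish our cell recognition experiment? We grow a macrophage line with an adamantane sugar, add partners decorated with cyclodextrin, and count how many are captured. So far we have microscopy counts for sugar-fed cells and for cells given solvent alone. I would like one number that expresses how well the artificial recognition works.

Use labeled cells throughout, and report capture of cyclodextrin partners minus capture of unmodified partners. Preblocking the cyclodextrin with amantadine should shrink that difference.

Your current comparison can also include activation. In RAW 264.7 cells, Ac4ManNAda alone (400 µM, 48 hours) increases CD11b, while CD86 and F-actin climb about as much as with lipopolysaccharide. Nitric oxide stays flat, so a Griess assay misses this. Evidence covers only that line, so stain yours without cyclodextrin after vehicle, full reagent, soluble adamantane, ManNAc and Ac4ManNAc. Responses confined to adamantane-containing treatments implicate the tag.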